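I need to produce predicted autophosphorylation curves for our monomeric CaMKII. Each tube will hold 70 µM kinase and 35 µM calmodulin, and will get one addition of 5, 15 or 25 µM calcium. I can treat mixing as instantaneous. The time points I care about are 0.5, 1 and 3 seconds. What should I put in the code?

I have 140 µM of calcium sites and at most 25 µM calcium, and all my time points are early. That is where taking fully loaded calmodulin from an equilibrium equation, and making it the only binder, can run about a hundredfold above lobe-resolved kinetics. My own factor may differ, so I can't just divide by 100.

I'll code the whole kinetic scheme before simplifying anything. Three occupancies for the fast N-lobe times three for the slow C-lobe make nine states, each with a kinase-bound counterpart. I'll link them by mass action, with rates consistent with dissociation data and with microscopic reversibility around each binding loop. Paired subunits will phosphorylate at about 1 per second when calmodulin is full, and at a tenth to a twentieth of that with one lobe full.

Because each addition is finite, I'll check at every step that free and bound calcium sum to the dose.

The equilibrium calculation earns a place only if, unadjusted, it matches at my doses and times. Otherwise I'm plotting the kinetic curves.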